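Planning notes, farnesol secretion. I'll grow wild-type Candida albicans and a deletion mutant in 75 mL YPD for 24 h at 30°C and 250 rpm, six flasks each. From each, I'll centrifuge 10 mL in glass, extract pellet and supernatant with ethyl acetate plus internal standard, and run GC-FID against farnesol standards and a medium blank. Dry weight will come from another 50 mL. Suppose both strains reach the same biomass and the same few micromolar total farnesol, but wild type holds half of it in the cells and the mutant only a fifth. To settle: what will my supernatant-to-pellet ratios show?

Let's put the true amounts on the board first. Taking 3 µM as an example, 10 mL holds 30 nmol, or about 7 µg. Wild type splits that 15 to 15, and the mutant has 24 in the supernatant and 6 in the pellet. The smallest amount is about 1.3 µg, which GC-FID can measure in a suitably small extract volume.

Now we ask what differs between pellet and supernatant besides their farnesol. One is a cell paste and the other is broth. The internal standard corrects for solvent recovery and injection, but it never has to get out of a cell, so incomplete pellet extraction wouldn't cancel within a ratio. If we recovered 80% from the pellets, our ratios would be 1.25 and 5. That error does cancel between strains, provided they extract alike. To erase the contrast, wild-type pellets would have to extract four times less efficiently than mutant pellets. For a small lipophilic molecule, thoroughly mixed with ethyl acetate and at equal biomass, that is unlikely.

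Next, the pellet traps some medium, which moves farnesol in only one direction and affects the mutant more. With roughly 0.1 to 0.2 mL trapped out of 10 mL, we transfer 1 to 2% of the supernatant's farnesol. That takes wild type from 1 to about 0.97 and the mutant from 4 to about 3.7, far too little to change the reading.

So we should see supernatant-to-pellet ratios near 1 for wild type and near 4 for the mutant, a roughly fourfold difference with matching totals. We calculate these from the total amount in each fraction of the same 10 mL, so dry weight drops out of the ratio. The mutant will correctly appear to have more of its farnesol outside the cells.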